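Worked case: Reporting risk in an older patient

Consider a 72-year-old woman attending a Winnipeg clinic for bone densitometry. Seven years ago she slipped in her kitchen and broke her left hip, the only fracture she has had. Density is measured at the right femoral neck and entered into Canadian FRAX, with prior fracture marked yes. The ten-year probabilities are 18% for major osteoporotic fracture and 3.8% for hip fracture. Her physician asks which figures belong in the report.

Before accepting such figures, check the number, site and timing of earlier fractures, since the yes/no input conveys none of them. Among fractures more than two years old, two histories lead Canadian FRAX with bone density to underestimate risk. Two or more qualifying low-trauma fractures call for factors of 1.3 on major fracture probability and 1.7 on hip probability. A single clinical vertebral fracture calls for 1.3 on major fracture probability alone. Fractures within two years need a separate adjustment for recency.

This woman has had one fracture, it was at the hip, and it happened seven years ago. None of those conditions applies. Although a hip fracture is a serious event, the ordinary calculation accounts adequately for a single old one, possibly because age and low bone density already reflect the risk that survivors carry.

The report should therefore give 18% and 3.8%, exactly as calculated. Her physician then makes treatment decisions in the usual way, taking account of both the probabilities and the hip fracture itself.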